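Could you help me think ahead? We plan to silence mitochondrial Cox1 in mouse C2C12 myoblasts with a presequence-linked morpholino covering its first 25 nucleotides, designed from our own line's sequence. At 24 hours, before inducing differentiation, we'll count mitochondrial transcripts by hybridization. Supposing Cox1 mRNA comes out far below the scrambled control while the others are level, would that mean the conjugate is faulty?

A species mismatch would be most people's first thought, but you designed against your own cells. Look instead at the assumption that a reagent which only obstructs a message leaves its quantity alone. Cells may maintain an idle transcript differently from a working one. Your low Cox1 count could therefore follow from successful silencing, and you might throw away a good conjugate.

In cultured human cells, blocking the start of COX1 can bring its mRNA down sharply and early, whereas binding an internal site does not. That points to impaired translation, without proving it, and ribosome inhibitors give conflicting results between labs. For mouse cells I can offer only a suspicion.

To test it, label new mitochondrial proteins under emetine, and sample RNA from a few hours to 48 hours, checking mitochondrial DNA too. Add a morpholino about 200 nucleotides in and verify that it spares translation, since a scramble cannot distinguish binding from blocking. If only the start-site conjugate lowers Cox1 synthesis and mRNA, with other products and DNA steady, treat the loss as on-target and keep the conjugate.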